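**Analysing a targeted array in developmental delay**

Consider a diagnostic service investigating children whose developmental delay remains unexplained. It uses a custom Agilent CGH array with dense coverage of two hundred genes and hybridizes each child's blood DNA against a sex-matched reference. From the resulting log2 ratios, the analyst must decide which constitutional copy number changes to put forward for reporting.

Begin with generous detection, and judge the candidates by the height of their individual probes. A stricter score threshold works poorly because the ADM-2 score rises with the square root of probe count. Many genuine variants cover only two to five probes and score little above 6, while extended baseline shifts can exceed 8. Expect threshold 8 to sacrifice as many as half the genuine calls for a small gain in precision.

Run ADM-2 at 6, enabling centralization and GC correction and disabling Fuzzy Zero. Accept intervals of two or more probes whose absolute mean exceeds 0.3. Next comes the decisive filter: at least one third of the probes must reach +0.5 in a gain or −0.8 in a loss, with two required in a three-probe interval. Shallow artifacts rarely come so near a full single-copy change.

Two readers should then examine every profile, including uncalled targets. Confirm reportable findings by qPCR.

The cutoffs rest on limited evidence. Check them against small known variants, since large controls pass any setting, and never apply them to mosaic or tumour samples.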